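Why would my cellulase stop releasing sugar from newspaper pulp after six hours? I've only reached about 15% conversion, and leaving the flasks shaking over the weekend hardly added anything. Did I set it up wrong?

Probably not. Newspaper is mostly mechanical pulp that still contains nearly all the wood's lignin, so cellulase strips the exposed cellulose within hours and then can't reach the rest. Lignin also adsorbs the enzyme. A plateau at 15% is on the low side, but believable without pretreatment. Check your calculation too, since only about half the dry weight is glucan.

Three other causes are worth checking. Calcium carbonate in recycled paper can push the pH well above the optimum, so measure it in the flasks and, if it is above 5.5, wash the pulp with dilute acid and then water. Many Trichoderma preparations are short of beta-glucosidase, which lets inhibitory cellobiose accumulate, so supplement it unless your blend includes plenty. Finally, microbes may have eaten the weekend's sugar, particularly below 45°C. Autoclaving the pulp and buffer prevents most of that.

The quickest test is to split a stalled slurry four ways. Leave one portion alone, and give the others fresh cellulase, beta-glucosidase or filter paper, then measure sugar the next day against enzyme blanks. If only filter paper gives a substantial rise, your enzyme is alive and the accessible cellulose has run out. A response to beta-glucosidase points to cellobiose, while a response only to cellulase suggests that the original enzyme was bound or inactivated.

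For the next run, I'd use 2% well-blended pulp in 50 mM citrate at pH 4.8, with 15 to 20 filter paper units per gram and beta-glucosidase, at 50°C and 150 rpm. Add Tween 20 or PEG 4000 at about 2 g/l before the enzyme to reduce binding to lignin. Sample at 0, 6, 24 and 72 hours, and run filter paper alongside as a positive control.

If conversion stays low, try an overnight pretreatment in 1 to 2% hydrogen peroxide at pH 11.5 in a vented vessel, then wash thoroughly. Expect only a partial improvement. If any waste paper will do, acid-washed office paper digests much better.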